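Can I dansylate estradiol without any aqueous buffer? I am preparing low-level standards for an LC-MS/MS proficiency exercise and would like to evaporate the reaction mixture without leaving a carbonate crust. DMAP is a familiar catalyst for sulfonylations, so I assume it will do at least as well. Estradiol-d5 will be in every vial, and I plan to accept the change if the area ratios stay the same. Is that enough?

No, because those ratios can stay the same while your sensitivity drops. Both forms of estradiol go through the reaction together and suffer the same loss. With DMAP alone, expect only about two thirds of the carbonate peak area, which means a quantification limit about 1.5 times higher if the noise holds steady. With pyridine-3-sulfonyl chloride, less than half the signal survives.

You can still skip the buffer, since quinuclidine gives about the carbonate response. Pipette 20 µL of 2 mg/mL dansyl chloride in acetonitrile onto the dry standard, followed by 20 µL of 1 mg/mL quinuclidine in acetonitrile. Warm at 60 °C for 15 minutes and dry it down. Take up the residue in 40 µL of mobile phase and inject 10 µL.

DMAP's reputation does have a basis. It promotes dansylation of various compounds when paired with N,N-diisopropylethylamine, and it slightly beats quinuclidine for estradiol with the aryl fluoride MPDNP-F. For your standards, use quinuclidine and keep the d5 for quantification.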